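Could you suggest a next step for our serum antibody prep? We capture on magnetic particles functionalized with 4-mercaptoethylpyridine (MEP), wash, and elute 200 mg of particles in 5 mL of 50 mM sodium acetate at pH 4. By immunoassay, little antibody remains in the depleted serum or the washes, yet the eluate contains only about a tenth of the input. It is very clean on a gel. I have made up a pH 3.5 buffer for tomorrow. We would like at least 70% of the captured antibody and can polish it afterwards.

Switch to 0.5 M acetate, stay at pH 4, and double your elution volume to 10 mL. You are now at 40 mg/mL, and in such dense suspensions a weak buffer borrowed from column work can leave most antibody bound, even at pH 3.5. At 20 mg/mL, expect less than a fifth to come off in 50 mM acetate and around three quarters in 0.5 M. Better buffering and the extra salt may both contribute.

1. Bind and wash in 50 mM Tris-HCl, pH 8, with no added salt. Skip water rinses, which may strip antibody, and save every fraction.
2. Prepare the eluent from roughly 0.08 M sodium acetate and 0.42 M acetic acid, then adjust it to pH 4.
3. Before committing a batch, elute aliquots in 0.05, 0.1, 0.25, 0.5 and 1 M acetate at 20 mg/mL and your normal loading. This check matters because the evidence is narrow and other labs' findings are mixed.
4. Resuspend completely, mix for ten minutes, and collect the liquid on the magnet.
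5. Use your immunoassay to calculate release as eluted/(feed − unbound − wash), and look for albumin by SDS-PAGE. Total protein would flatter the stronger buffers.
6. Adopt the lowest strength that reaches your 70%. Expect about a quarter of the protein to be contaminants at 0.5 M. At 1 M, elution may add no purification, and the product may precipitate after freezing and thawing.
7. If you need a smaller volume, predict the penalty from f = 1/(1 + Kc), where f is the fraction released and c is particle concentration in mg/mL. Start with K = 0.017 mL/mg for 0.5 M acetate, then fit your own for each buffer. At 60 mg/mL, expect to leave about half behind.
8. If you can accept more dilution, elute again at 20 mg/mL, which should bring the total to around nine tenths.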